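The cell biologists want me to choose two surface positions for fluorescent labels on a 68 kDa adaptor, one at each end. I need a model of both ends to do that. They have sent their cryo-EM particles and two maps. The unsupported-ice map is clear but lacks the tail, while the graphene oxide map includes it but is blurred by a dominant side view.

Normally I'd request tilted graphene oxide images, but that sacrifices signal and ignores possible intact molecules in the unsupported data. Before placing labels, I'll take that whole stack, drop the major tailless classes and repeatedly reclassify in 2D with more classes, since 3D sorting may be less selective. Detailed classes with tails, if they add orientations, get deduplicated and refined with the intact supported particles. Precedent is slim, so I'll verify the tail density before choosing sites. Failing that, I'll try a short 30–35° tilt run, which might still help.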